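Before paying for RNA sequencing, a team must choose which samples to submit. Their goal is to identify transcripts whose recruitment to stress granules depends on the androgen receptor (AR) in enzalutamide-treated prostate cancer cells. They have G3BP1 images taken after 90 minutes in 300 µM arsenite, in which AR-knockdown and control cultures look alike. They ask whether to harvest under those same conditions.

1. How should they reset the dose before harvesting? They should titrate around 20 µM arsenite in control cells, taking the lowest concentration that produces clear granules with enzalutamide and background without it. The drug lowers the assembly threshold.

2. Why could the existing conditions waste the sequencing? AR's effect on assembly is lost beyond roughly 100 µM, and knockdown cells catch up by about 75 minutes.

3. When should they collect? They should harvest after 30–60 minutes of combined treatment, first confirming the lag by imaging, because this timing comes from one line.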